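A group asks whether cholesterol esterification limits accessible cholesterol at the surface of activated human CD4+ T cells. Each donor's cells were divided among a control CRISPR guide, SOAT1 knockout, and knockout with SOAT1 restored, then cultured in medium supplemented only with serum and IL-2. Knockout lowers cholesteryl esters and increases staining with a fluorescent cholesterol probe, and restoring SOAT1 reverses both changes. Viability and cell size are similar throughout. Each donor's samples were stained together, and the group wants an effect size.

The calculation depends first on what separates the samples. When esters are depleted with avasimibe, the contrast can also contain suppression of glucosylceramide synthase, which calls for ceramide and hexosylceramide measurements and comparisons with pactimibe and eliglustat. Here SOAT1 was removed genetically and no inhibitor was present. That drug effect cannot enter the data, so the ordinary paired comparison applies.

A sample's median fluorescence is approximately F = B + kA, where B is background, A is probe binding, and k reflects that day's labelling and instrument settings. Subtracting the unstained signal removes B. Samples processed together share k, so division removes it:

E = (F of knockout − B) ÷ (F of control − B).

Compute E for every donor. Because it is a fold change, average log E, form a t-based confidence interval with donors as the replicates, and exponentiate. Repeat for the restored cells, whose return towards one argues against unintended editing as the cause.

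Report E as the effect of SOAT1 loss on surface probe binding, with the ester measurements confirming that esterification fell.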